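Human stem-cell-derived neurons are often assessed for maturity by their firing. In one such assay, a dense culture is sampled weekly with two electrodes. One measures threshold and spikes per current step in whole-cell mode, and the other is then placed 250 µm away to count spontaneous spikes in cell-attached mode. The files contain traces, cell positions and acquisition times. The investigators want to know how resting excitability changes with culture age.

Start with what an arriving electrode does. In rat cortical cultures, its fluid stream and touch open mechanosensitive channels. Calcium stays high for some 40 seconds, and the rise travels outward at about 50 µm/s, apparently through gap junctions. Participating neurons remain more excitable afterward.

Let F₀ be resting evoked firing, p the fraction responding, and a(t) their fractional increase at time t after sealing. For cells with similar baselines:

Mean measured firing ≈ F₀ × [1 + p × a(t)]

Early on, a is around one quarter. With p near one third, the mean rises by only about 8%, concealing the larger error in responders. But p ranges from almost none to all, and could change as cultures mature, so no fixed correction works.

Nor can you make p zero with bath solution in the pipette, TTX or synaptic blockers. You cannot infer a from input resistance or capacitance, which do not move. What remains is to let a decay, which takes 5-10 minutes. The procedure follows.

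1. Obtain baseline threshold and F₀ across current steps once the first cell has recovered from its own seal.
2. Shrink the stimulus by advancing the second electrode with just enough pressure to stay clean.
3. Follow the first cell's voltage. Slow, sustained depolarization after about 250/50 = 5 seconds indicates a likely responder, even without spikes.
4. Release pressure, seal and define t = 0. Redefine it after any later approach, successful or not.
5. **Accept data from t = 10 minutes, or 5 at the very earliest**, using one delay at all ages. Apply this to cell-attached counts as a precaution.
6. Acquire spontaneous firing first and evoked firing second.

These values are unverified for human neurons and warm baths. In pilot pairs, measure F(t)/F₀ and threshold near 2, 5 and 10 minutes, keeping responders separate. Choose a delay where the ratio is back to one, threshold has recovered and cell-attached counts per minute are flat.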